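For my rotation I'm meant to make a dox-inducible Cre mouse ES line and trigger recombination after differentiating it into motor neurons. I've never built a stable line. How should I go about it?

I would put an all-in-one Tet-On 3G Cre construct into ES cells that already carry a lox-stop-lox reporter, using piggyBac. The main catch is that Tet promoters often silence during differentiation, so a clone that induces beautifully as ES cells may fail as neurons. Ask your supervisor whether dox is essential, because CAG-driven or Rosa26 CreERT2 is usually more dependable for a late switch. If it is, choose an insulated vector with CAG driving rtTA, and build CreERT2 alongside as a backup. Ask about existing lines too, since this takes two to three months.

Start with low-passage, mycoplasma-free cells and run a kill curve, typically 0.5 to 2 µg/ml for puromycin. Lipofect one six-well well with about 2 µg of vector and 0.5 µg of transposase plasmid, including a control without transposase. After 48 hours, replate at several dilutions and select for seven to ten days, using resistant feeders if you need feeders. Pick about 24 colonies and freeze early. Use tetracycline-free serum throughout, because any leaky recombination is permanent.

Test duplicate wells with and without 1 µg/ml dox for 48 hours. Keep three to five clones that are dark without it and respond strongly with it, always expanding from the untreated well, and check their chromosome counts.

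To differentiate, grow embryoid bodies without LIF for two days, then add 1 µM retinoic acid and about 0.5 µM SAG for four to five days. Dissociate onto polyornithine and laminin with GDNF and BDNF. Practise on the parental line while selection runs. Give dox for 48 to 72 hours, then score the reporter among Hb9 or Islet1 positive cells a few days later, alongside untreated controls. Choose your final clones on this result.

If neurons respond poorly, stain for Cre, as its absence points to silencing. You can then induce at the progenitor stage if the experiment allows, switch to CreERT2 with 0.5 µM 4-hydroxytamoxifen, or deliver lentiviral Cre.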